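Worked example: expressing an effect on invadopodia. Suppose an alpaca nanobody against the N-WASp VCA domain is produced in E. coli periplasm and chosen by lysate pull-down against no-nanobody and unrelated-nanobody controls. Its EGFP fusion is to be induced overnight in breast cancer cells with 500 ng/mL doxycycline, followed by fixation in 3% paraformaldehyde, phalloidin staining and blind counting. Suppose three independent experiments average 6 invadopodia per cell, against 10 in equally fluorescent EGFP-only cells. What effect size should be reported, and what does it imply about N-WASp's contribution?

Your nanobody was made in the oxidising periplasm, so it is fair to ask whether it still folds in the reducing cytosol. Many nanobodies tolerate losing their disulfide, though some don't, and EGFP fluorescence doesn't prove that the binding domain is folded. However, failure to bind would push your result towards no effect. To explain a drop from 10 to 6, misfolded protein would have to suppress invadopodia nonspecifically. That is less likely than the intended inhibition if the cells are normally spread and the fusion isn't aggregated. An unrelated nanobody expressed in the cells would strengthen the attribution.

Doxycycline can inhibit matrix metalloproteinases, but 500 ng/mL is about 1 µM, well below the tens of micromolar usually needed. It is an unlikely explanation, and cancels out if your EGFP controls are induced alike.

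The real limit is that you don't know what fraction of N-WASp is blocked. Partial occupancy or compensation by other Arp2/3 activators could leave many invadopodia even if N-WASp normally participates in nearly all of them.

Report a 40% reduction relative to EGFP-only cells, equivalent to four fewer invadopodia per cell or a ratio of 0.60, with a confidence interval from the three experiments. This supports a role for N-WASp, through its VCA domain, in forming or maintaining these phalloidin-scored structures. The 40% is the nanobody's effect under these conditions, so it doesn't mean that N-WASp accounts for 40% of invadopodia or that the remainder are independent of it.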